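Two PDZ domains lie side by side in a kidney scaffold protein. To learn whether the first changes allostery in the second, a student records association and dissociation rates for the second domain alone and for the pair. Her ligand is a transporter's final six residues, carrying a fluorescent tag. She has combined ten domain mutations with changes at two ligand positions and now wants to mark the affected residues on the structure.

A dissociation constant describes a particular protein with a particular ligand, tag included. Any quantity built from such constants inherits that dependence.

If two mutations act independently, their fold effects multiply, predicting a double-mutant constant of Kp × Kl/Kw from the protein-mutant, ligand-mutant and wild-type values. Comparing this with the observed Kpl defines

E(construct, ligand) = RT ln[(Kp × Kl)/(Kw × Kpl)],

which falls below zero when binding is weaker than predicted. The neighbor's apparent effect is then

Δ(ligand) = E(pair, ligand) − E(single, ligand).

The ligand has not dropped out. Her two positions both sample Δ(short), while matching Kw across lengths would leave three constants free to change. Strong distal couplings can therefore pass both checks and still disappear on lengthening, drawing the maps together.

Before marking residues, she must obtain Δ(long), using about fifteen native residues and the same mutations. Each koff/kon should pair rates from one conformation. She should mark sites where replicated differences persist beyond propagated error, about 0.2–0.3 kcal/mol with careful kinetics, and list the others as ligand-specific. This comparison alone cannot distinguish added residues from a more distant tag.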